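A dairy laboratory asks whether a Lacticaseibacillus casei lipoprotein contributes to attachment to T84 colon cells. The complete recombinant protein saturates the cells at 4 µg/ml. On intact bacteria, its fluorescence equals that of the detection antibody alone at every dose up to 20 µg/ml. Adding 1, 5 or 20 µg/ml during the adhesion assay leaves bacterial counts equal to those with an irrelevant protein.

**1. When can unchanged counts conceal competition?**

They can do so when added protein binds both partners, recruiting bacteria as well as blocking sites. A fragment that binds only host cells is then required.

**2. Is such a fragment required here?**

No. This protein shows no binding to bacteria, so it is already a suitable competitor.

**3. What should the laboratory conclude and do?**

It should accept that saturating protein does not inhibit attachment. Other adhesins probably suffice on T84 cells, so it should test the same preparation on another line.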